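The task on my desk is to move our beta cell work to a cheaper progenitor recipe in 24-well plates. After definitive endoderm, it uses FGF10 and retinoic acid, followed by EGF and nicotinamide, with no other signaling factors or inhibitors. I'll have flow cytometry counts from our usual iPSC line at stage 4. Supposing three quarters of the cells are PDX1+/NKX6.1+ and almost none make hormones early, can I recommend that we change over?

I can't recommend it on those numbers. This recipe has no BMP inhibitor, and in at least one such protocol the NKX6.1+ progenitors express intestinal CDX2 and give very few C-peptide+ cells, even under an induction that works on other progenitors. Having few early hormone-positive cells is no comfort, because a productive protocol can make more of them than a failing one. I need to see what the progenitors can become.

1. I'll plate enough sister wells for a progenitor stain, an early induction readout and a final count. I'll also fix some definitive endoderm as a negative control.

2. At the end of stage 4, I'll stain PDX1, NKX6.1 and CDX2 in the same sample. My measure is the number of triple-positive cells divided by the number of PDX1+/NKX6.1+ cells. CDX2 across the whole well would mislead me, since good cultures can contain CDX2+ cells that mostly lack NKX6.1.

3. There is no established cutoff for that ratio, so I'll give a sister well three days of our own endocrine induction and score NEUROD1 and NKX2.2.

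4. If induction is poor and the ratio high, I'll repeat with 50 ng/mL Noggin throughout stages 2–4, from the end of definitive endoderm until progenitors form. Where this problem is known, that retains PDX1/NKX6.1, reduces CDX2 and lifts both endocrine progenitor and beta-like cell yields, though I won't budget for a full rescue. Wells without Noggin will run in parallel, because in some line and protocol combinations stage 2 Noggin reduces progenitor formation.

5. If induction is poor and the ratio low, I'll look elsewhere, beginning with our induction medium. Low CDX2 alone earns no approval.

6. I'll finish induction in the remaining wells of every condition and count C-peptide+/NKX6.1+ cells per starting well.

If the cheap recipe supplies enough, I'll recommend it unchanged, whatever its CDX2. If only the Noggin version does, I'll recommend that. If neither does, we stay with our present recipe.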